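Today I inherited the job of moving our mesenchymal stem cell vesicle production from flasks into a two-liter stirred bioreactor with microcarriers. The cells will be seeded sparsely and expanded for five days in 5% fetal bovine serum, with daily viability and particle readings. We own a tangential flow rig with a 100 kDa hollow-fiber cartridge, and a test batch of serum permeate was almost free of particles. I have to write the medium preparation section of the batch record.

The natural first move is to pump all the serum through the cartridge and feed the permeate. But a 100 kDa cutoff holds back most serum protein whether it sits in a spin tube or a hollow fiber, and growth factors are lost with it. My sparse inoculum could barely expand while every viability reading passes. I cannot rely on doubling the serum to rescue it.

I will specify polyethylene glycol precipitation, since it should give similar clearance while leaving around half the protein. The record will call for 120 mL of serum plus 30 mL of sterile 50% w/v PEG 6000, an overnight hold at 4°C, and 30 minutes at 1,500 × g. We will sterilize the supernatant by filtration and use 100 mL in two liters of medium. That amounts to 4% original serum and at most 0.5% PEG.

Support for this comes from very few settings, so I will first count cells over five days in small spinners, against 4% untreated serum. A cell-free spinner with microcarriers will supply the particle background. Since residual PEG has unknown effects on vesicles, our potency assay gets both that blank and a PEG-only control.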